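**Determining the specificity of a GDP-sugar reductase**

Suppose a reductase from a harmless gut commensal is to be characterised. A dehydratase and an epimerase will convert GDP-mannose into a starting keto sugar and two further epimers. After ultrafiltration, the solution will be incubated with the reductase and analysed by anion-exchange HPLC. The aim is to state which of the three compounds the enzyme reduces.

Specificity must be read from products. Reduction of a single epimer can make all three peaks decline, even in an ultrafiltered solution. This is known for one *Campylobacter jejuni* epimerase and filtration protocol, and should be checked with other enzymes. Replenishment by residual epimerase is probable but untested; spontaneous isomerisation and activity in the reductase preparation are also possible. The following procedure is practical, although it has not been shown to beat others.

1. Record product formation over time, taking the first aliquot within 5 minutes. Suspect interconversion when one product grows at the expense of several peaks, or continues growing after its presumed substrate is spent.

2. Run a parallel incubation without reductase. Compare products and cofactor turnover, because a product may coelute with a starting sugar. Measure free GDP to detect breakdown.

3. Test the starting isomer with no exposure to epimerase. Incubate 0.1 mM GDP-mannose with 0.27 µM dehydratase, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix for 15 to 90 minutes at 37 °C. Products seen only in the full mixture point to the further epimers, without indicating which. Establish configurations where feasible.

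4. If the epimers cannot be purified, prepare a subset with a more selective epimerase. Stop early, since additional epimers can emerge within a few hours.

To look for carryover, spike the filtrate and an epimerase-free mock filtrate with fresh starting isomer, omitting reductase. Monitor replicates throughout the assay period. Epimers that clearly increase only in the true filtrate reveal remaining epimerase; try removing it differently and repeat the test. Comparable increases suggest spontaneous change, which no filter will cure. A flat result neither excludes traces of epimerase nor examines the reductase preparation.

Whatever that test shows, designate a compound a substrate only when a product can be attributed to it. Failing that, state simply that the mixture gives product.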